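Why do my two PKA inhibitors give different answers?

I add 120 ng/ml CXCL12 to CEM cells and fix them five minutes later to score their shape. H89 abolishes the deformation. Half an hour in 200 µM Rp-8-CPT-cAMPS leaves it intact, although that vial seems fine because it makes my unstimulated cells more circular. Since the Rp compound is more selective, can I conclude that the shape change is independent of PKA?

Best answer: Not yet. Repeat the experiment with less CXCL12, including 30 to 40 ng/ml, and leave the antagonist concentration alone. Make sure vehicle-treated cells still deform clearly.

Rp compounds have to beat cAMP to its binding sites, whereas H89 acts at the ATP site. Activity at rest followed by failure during stimulation is what you would expect if extra cAMP wins that contest. You might assume that a Gi-coupled receptor can only lower cAMP, but CXCL12 gives CEM cells a fast, brief rise that depends partly on calcium.

Score roundness as 4 × area/(π × major axis²), always relative to unstimulated cells given the same drug. If the antagonist now reduces the change, try cell-permeant Ht31 (20 µM, one hour) and its inactive control at 120 ng/ml, and use a biosensor to check that PKA activates before deformation. Agreement supports a role for PKA, and you should report both doses.

The evidence for this explanation is largely pharmacological and narrow. Should deformation survive verified PKA suppression, turn to H89's other targets.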